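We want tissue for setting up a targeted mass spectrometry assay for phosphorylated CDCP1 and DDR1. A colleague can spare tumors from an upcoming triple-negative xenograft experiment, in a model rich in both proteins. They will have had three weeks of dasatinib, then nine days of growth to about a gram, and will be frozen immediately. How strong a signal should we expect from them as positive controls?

Best answer: You would be borrowing previously treated material to represent the normal state. A gap of many half-lives makes that feel safe, yet disappearance from blood does not establish that chronically exposed tissue has returned to where it began.

Both of your readouts are tied to this drug, since CDCP1 is a Src family substrate and DDR1 is itself a dasatinib target. If they are still low, you could blame a sound assay for poor sensitivity and lose weeks adjusting it.

Expect weaker signals than in untreated tumors. Following weeks of dasatinib, xenografts can show reduced phosphorylation of Src family kinases, their substrates and other targets for one to three weeks. The explanation is unsettled, and there is too little evidence to predict how large your drop will be. Vigorous growth is no reassurance, because regrowing tumors can carry the same footprint. It can also be present when RNA sequencing shows no response shared among models.

Ask for four or five tumors from the vehicle arm, frozen just as quickly, and develop the assay on those. Once it works, run the treated tumors beside them at equal peptide input, measuring total CDCP1 and DDR1 too, so that you can tell reduced phosphorylation from reduced protein.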